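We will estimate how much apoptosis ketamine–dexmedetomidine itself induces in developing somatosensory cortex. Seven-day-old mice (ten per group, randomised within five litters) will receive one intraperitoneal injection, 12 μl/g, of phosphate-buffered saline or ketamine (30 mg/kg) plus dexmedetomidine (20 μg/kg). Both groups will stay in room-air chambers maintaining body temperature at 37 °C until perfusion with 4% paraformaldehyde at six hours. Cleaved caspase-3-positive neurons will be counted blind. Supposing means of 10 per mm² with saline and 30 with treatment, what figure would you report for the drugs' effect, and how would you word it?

A treated pup becomes sedated within minutes of injection, lies warm in room air, and gradually recovers as the drugs clear. The first concern is whether it breathes poorly enough during that period for hypoxia or carbon dioxide retention to kill neurons. Explaining a tripling that way would probably require marked, sustained respiratory depression. Ketamine largely preserves respiratory drive, 30 mg/kg is well below usual mouse surgical doses, and 20 μg/kg is a small dexmedetomidine dose for a mouse. Neonates are more sensitive to sedation, but also relatively tolerant of brief hypoxia. Mild gas changes are possible, yet unlikely to account for much of the excess. Holding body temperature at 37 °C also removes the cooling that sedation would otherwise cause.

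Meanwhile, the pup spends six hours without milk or maternal contact. This could raise background apoptosis, but its saline littermate undergoes the same separation, fasting, injection volume and warming. Their shared contribution drops out on subtraction. Separation might modify sensitivity to the drugs, which is a reason to state the conditions, and the saline count should not be described as that of an undisturbed pup.

For a vulnerable neuron, reduced excitation leads to caspase-3 activation over several hours, so perfusion at six hours falls within a suitable window. Cells that have already disappeared or will die later are missed, making the count a snapshot of apoptosis.

The figure to report is an increase of 20 positive neurons per mm², with a confidence interval that accounts for litter. Suitable wording would be: “In seven-day-old mice kept normothermic in room air and apart from the dam, ketamine–dexmedetomidine increased cleaved caspase-3-positive neurons in somatosensory cortex at six hours from 10 to 30 per mm², an excess of 20 per mm² and three times the level in saline-injected littermates.”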